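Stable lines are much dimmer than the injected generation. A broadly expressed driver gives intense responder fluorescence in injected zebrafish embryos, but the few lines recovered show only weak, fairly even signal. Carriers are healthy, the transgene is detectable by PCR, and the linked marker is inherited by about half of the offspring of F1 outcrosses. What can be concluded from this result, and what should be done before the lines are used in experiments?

The lines most likely carry working but weakly expressing insertions, and some drop in brightness is normal. Injected embryos contain many plasmid copies, whose output a binary system amplifies, whereas a stable line may have just one. Transmission to half the offspring fits a single locus, but neither that nor the PCR shows that the cassette is intact or well expressed.

If all the lines are too dim, suspect selection as well. Strong, broad activators can be toxic, so fish with highly expressing insertions may never have bred. Healthy carriers do not exclude this, although these results do not prove it. A modest promoter, unfavourable insertion sites or a weak responder could look the same. Silencing is less likely, because it usually gives patchy signal.

To separate these, cross each driver to a proven responder, and the responder to a proven driver, imaging at the same age and settings. Measure driver transcript by qPCR too. If both components share a construct, inject activator mRNA instead, as a large rise in fluorescence means the driver is limiting. Check the rearing records for loss of the brightest injected fish, which would support toxicity.

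A weak responder should be replaced. For a weak driver, screen more founders if survival was good, but if bright fish died, rebuild with restricted or inducible expression. A stronger promoter could make that problem worse. If this is Gal4, a gentler version such as Gal4FF may not be enough, because the DNA-binding domain itself appears toxic when expressed everywhere. QF-VPR with a QUAS responder is much better tolerated than Gal4-VPR, though its ubiquitous lines can also end up weak. For simple labelling, a direct promoter fusion is the easiest fallback.

Before doing experiments, confirm that expression in the relevant cells and stages is sufficient with the actual responder, since enough fluorophore to image may not mean enough effector to work. Compare two independent lines, include driver-only and responder-only siblings, and check that the signal holds for another generation. Dim, even lines that pass these tests are fine to use.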